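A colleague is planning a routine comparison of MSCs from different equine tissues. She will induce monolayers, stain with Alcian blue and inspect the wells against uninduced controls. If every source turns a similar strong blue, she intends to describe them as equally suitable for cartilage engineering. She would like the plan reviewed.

That conclusion would not follow. Equine cord matrix and cord blood MSCs both give blue monolayers, yet only cord blood cells produce abundant cartilage matrix in 3D. She should report the wells as Alcian blue positive and state whether the colour is inside or outside the cells. To compare capacity, she should grow each source in collagen sponges for 28 days with BMP-2 and TGF-β1, including controls without growth factors. She should then recommend only those sources whose constructs show substantial safranin O staining and type II collagen.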